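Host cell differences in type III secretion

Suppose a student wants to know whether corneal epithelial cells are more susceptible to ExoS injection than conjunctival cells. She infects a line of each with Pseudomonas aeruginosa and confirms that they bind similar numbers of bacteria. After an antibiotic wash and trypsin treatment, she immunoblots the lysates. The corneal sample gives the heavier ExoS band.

Protection from trypsin does not reveal how a protein entered. Internalized bacteria also contribute protected ExoS, and uptake of this usually extracellular organism can vary severalfold despite equal binding. Cell-associated colony counts combine both locations and cannot correct the band.

The student should infect slides under the blot's conditions, also sampling before cells round. She labels external bacteria, then fixes, permeabilizes and labels all bacteria in a second color, adding effector and actin stains. Bacteria lacking the first label are internal. After scoring about 150 cells per condition across independent experiments, she compares the between-line band ratio with the ratios of internal and external bacteria per cell.

If the band follows internal numbers, she should report greater cell-associated ExoS with greater internalization. Bands that equalize when uptake equalizes strengthen this reading, though every strain or treatment needs both measurements. Weaker RalA modification in the heavier lane is a further warning. Such evidence is correlative and cannot exclude extra injection. If uptake is slight or similar, her original interpretation remains reasonable.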